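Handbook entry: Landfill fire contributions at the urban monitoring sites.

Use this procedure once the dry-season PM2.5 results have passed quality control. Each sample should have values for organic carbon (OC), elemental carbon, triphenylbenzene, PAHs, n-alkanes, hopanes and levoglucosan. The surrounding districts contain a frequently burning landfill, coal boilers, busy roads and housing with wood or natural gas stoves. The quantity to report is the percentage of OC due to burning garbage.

A source can contribute almost no OC and still supply much of a fitted marker. Gas combustion can do this with PAHs, which garbage smoke also contains.

1. Include natural gas in the base chemical mass balance, despite its lack of a unique tracer. Otherwise its PAHs are reassigned, and garbage OC can come out roughly one and a half times as high.
2. Calculate each minor source's marker shares as source OC × marker-to-OC ratio ÷ measured concentration. Omission is reasonable only when all shares are small.
3. Inspect the modified pseudo-inverse normalized matrix, because PAHs and even n-alkanes can steer garbage even with triphenylbenzene fitted.
4. Repeat the run without gas and tabulate every source. Evidence on the size of this effect is sparse, so each site needs its own check.
5. Examine triphenylbenzene residuals, since overprediction suggests garbage has absorbed another source. Similar R² and χ², or less unapportioned OC, do not vindicate the shorter source list.
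6. Vary the garbage and wood profiles separately, because these choices also matter. Report the base percentage with the resulting range.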